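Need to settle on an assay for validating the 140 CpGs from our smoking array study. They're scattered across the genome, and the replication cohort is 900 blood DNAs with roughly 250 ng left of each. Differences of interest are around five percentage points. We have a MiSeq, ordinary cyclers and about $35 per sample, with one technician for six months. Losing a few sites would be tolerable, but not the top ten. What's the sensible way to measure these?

I'd use multiplex bisulfite PCR and sequence the amplicons on your MiSeq. It suits your DNA, equipment and budget, and lets you fix important sites individually.

Design amplicons of about 100 to 180 bp with a bisulfite multiplex tool such as PrimerSuite, avoiding CpGs and common SNPs under the primers. Split them into four or five pools of around 30, and give the top ten their own pool. Convert 200 ng in 96-well plates, use about 15 to 20 ng of recovered DNA per pool, and keep the remainder for repeats. With a hot-start, uracil-tolerant polymerase, start at 50 to 100 nM per primer and about 25 cycles. Then combine each sample's pools, bead clean, and add dual indexes in about eight cycles.

Aim for a mean of 1,000 reads per site, so that most exceed 300. At that lower depth, read sampling error is at most about three points per sample, which is ample for a five-point group difference in this cohort. Allow seven or eight v3 runs with 15 to 20% PhiX. I'd budget roughly $25 to $30 per sample including primers, conversion and sequencing, but get quotes first.

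Spend the first two months piloting on about 24 discovery DNAs with array values, plus 0, 50 and 100% methylated controls to reveal amplification bias. Rebalance the primers once or twice, then abandon stubborn minor sites, expecting to lose perhaps 10 to 20%. That leaves three months for the ten plates and one for repeats. Randomise smokers and non-smokers across plates, with a blank and a shared control on each. Smoking also shifts blood cell proportions, so add a few cell-type marker CpGs if you lack counts.

If a top-ten site won't multiplex, run it singly, try the opposite strand, or outsource pyrosequencing. Bisulfite padlock probes become attractive for many hundreds of sites or repeated cohorts, but need more optimisation and your input is marginal. Arrays and hybrid capture would probably exceed your budget.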